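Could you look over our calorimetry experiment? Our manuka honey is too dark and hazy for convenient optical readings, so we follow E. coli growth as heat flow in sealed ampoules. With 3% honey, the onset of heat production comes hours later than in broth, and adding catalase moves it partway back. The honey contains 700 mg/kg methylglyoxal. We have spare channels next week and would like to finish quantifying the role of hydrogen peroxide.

Use those channels for 3% artificial honey made with 700 mg/kg methylglyoxal, with and without catalase. The enzyme can lessen inhibition by methylglyoxal itself, whatever instrument follows growth, so your shift may exaggerate peroxide's role. Record for 24 hours, since the main effect is a longer lag. Time each ampoule to one fixed heat-flow threshold and subtract the time for broth with the same enzyme treatment. Claim a peroxide contribution only if catalase shortens the honey delay more than the methylglyoxal delay, beyond replicate error. This comparison is unvalidated, so confirm it by measuring peroxide.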